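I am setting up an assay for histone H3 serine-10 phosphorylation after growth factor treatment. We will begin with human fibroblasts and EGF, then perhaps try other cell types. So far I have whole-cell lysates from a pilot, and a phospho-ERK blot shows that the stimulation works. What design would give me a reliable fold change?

Most people would start with a standard H3S10ph antibody, but that alone can miss the entire response. Many such antibodies lose binding when lysine 9 is dimethylated, and those are the tails on which EGF detectably raises phosphorylation in starved fibroblasts. Neither a positive control nor phosphatase treatment reveals the problem. Make an H3K9me2S10ph antibody your main probe.

1. Spot nitrocellulose with 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph tail peptides, adding phosphorylated K9me3 and acetylated versions if you can. Test both antibodies, and accept the dual-mark reagent only if it binds its target alone.
2. Withdraw serum for about 24 hours. Verify that your conditions have matching cell cycle profiles, as mitotic cells carry plenty of the dual mark.
3. Begin with 750 pM EGF or vehicle for 30 minutes. The signal fades afterward, and other cells will need their own time course.
4. Set replicate numbers from pilot scatter, allowing for perhaps ten to twenty per condition.
5. Block with BSA, find each antibody's linear range, and run parallel blots for the dual mark, conventional H3S10ph and total H3.
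6. Divide each band by its loading control, using actin for your lysates or total H3 for acid extracts. Divide that ratio by the mean vehicle ratio to get fold change.
7. Report the marks separately, since different antibodies have different scales. Do not use H3K9me2 loss as a proxy, because that pool is far too large to shift visibly.
8. Confirm that two hours of pretreatment with 5 µM SB747651A, or MSK2 knockdown, prevents the rise. MSK1 knockdown should leave it intact. Settle any doubts by mass spectrometry.

The direct evidence is narrow and experience across labs is mixed, so test both marks whenever you change cells or stimulus. Even two flat blots cannot exclude changes at individual promoters.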